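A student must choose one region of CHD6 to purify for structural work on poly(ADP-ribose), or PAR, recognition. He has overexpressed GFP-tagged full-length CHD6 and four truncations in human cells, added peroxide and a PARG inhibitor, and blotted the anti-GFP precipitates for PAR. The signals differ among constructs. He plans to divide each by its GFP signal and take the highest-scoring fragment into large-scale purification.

**Question 1. How does the signal in each lane arise?**

The cells first make PAR, and the bait then carries some onto the beads. Each signal therefore reflects supply as well as association. Excess full-length CHD6 strongly lowers that supply, even when PARG is inhibited, and each truncation may or may not do so. A fragment could win simply because it no longer suppresses PAR. Dividing by GFP corrects only for bait recovery.

**Question 2. How can he compare the constructs fairly?**

He should first measure total PAR for every construct and GFP alone after an hour with 5 µM PARG inhibitor, with and without 1 mM peroxide. If any construct collapses induction, he should offer all of them the same external supply.

He expresses each construct, GFP and GFP-CHD4 separately in HEK293 cells without peroxide. He lyses them in cold 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT containing protease, PARP and PARG inhibitors, then sonicates briefly and clarifies.

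Meanwhile, streptavidin-agarose receives 50 µL of 10 µM biotin-PAR or biotin in PBS for 30 minutes at 4°C, followed by 80 µM biotin for 15 minutes and two washes. Biotinylated H3K9me3 peptide provides positive control beads for full-length CHD6.

He rotates 2 mg of extract with 5 µL of packed beads for two hours at 4°C, washes up to five times in lysis buffer, elutes in hot SDS sample buffer, and blots inputs and eluates for GFP.

**Question 3. Which fragment should go forward?**

He should favor one recovered well on PAR beads relative to its input and absent from biotin beads, provided CHD4 binds and GFP does not. Laser micro-irradiation tests relevance in cells, since PARP inhibition should abolish PAR-dependent recruitment and PARG inhibition should prolong it. Before scaling up, he should test a small purified batch, because an extract protein could bridge the interaction.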